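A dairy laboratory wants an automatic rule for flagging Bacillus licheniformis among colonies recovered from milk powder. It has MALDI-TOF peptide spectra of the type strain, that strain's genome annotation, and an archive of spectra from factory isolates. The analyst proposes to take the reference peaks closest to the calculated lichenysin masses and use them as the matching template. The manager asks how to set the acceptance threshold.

A hasty template could label unrelated peaks as lichenysin and then reject genuine factory isolates, whatever the threshold. The remedy follows from what a peak requires.

The genes must be present, the strain must actually make the compound under those conditions, and the compound must enter the sampled fraction. A genome establishes only the first requirement. Indeed, the B. licheniformis type strain can lack detectable lichenysin while carrying its cluster.

Because production varies by strain, build the template from several identified isolates, accepting peaks only after checking blanks, adducts and fragmentation.

Because conditions matter, sample LB, tryptic soy and glucose–glutamate cultures across 8–72 hours.

Because products partition differently, measure supernatants separately from cell washes made with 50% acetonitrile and 0.1% trifluoroacetic acid. Exclude bacillibactin, which many species release.

Because a failed preparation also gives no peak, run a verified lichenysin producer alongside.

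Only then tune the threshold, letting lichenysin support a match and sending negatives to protein fingerprinting. How often strains lack it is poorly known, so check that among your own isolates.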